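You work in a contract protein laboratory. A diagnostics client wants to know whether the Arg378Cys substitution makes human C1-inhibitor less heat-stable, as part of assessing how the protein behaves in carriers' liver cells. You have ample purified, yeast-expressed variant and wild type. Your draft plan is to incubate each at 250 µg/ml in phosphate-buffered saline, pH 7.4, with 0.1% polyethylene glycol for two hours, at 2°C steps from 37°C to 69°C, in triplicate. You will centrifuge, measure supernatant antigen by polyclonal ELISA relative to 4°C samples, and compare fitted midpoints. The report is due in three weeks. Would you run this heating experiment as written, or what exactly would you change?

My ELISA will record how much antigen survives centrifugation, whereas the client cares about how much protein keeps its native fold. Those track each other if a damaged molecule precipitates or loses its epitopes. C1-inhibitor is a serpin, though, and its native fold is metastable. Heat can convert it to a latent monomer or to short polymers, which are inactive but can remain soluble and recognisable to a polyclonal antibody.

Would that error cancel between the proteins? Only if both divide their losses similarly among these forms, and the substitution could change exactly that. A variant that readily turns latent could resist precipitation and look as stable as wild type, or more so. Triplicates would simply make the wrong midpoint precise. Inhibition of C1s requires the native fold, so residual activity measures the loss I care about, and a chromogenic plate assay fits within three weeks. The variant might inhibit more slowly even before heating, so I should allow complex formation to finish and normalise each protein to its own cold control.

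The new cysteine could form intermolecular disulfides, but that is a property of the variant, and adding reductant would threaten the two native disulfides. The client wants this result in order to understand carriers' liver cells, where the protein sits among hundreds of grams of macromolecules per litre. My saline, with 0.1% polyethylene glycol, is nearly empty by comparison. Does that difference cancel because both proteins share the buffer? Only if they respond equally to crowding. Excluded volume favours association, and serpins are lost partly through association of loosened molecules. If the substitution affects that step, the curves could coincide in saline and separate in a crowded medium. Changing the readout cannot reveal a defect that the heating conditions never bring out.

Whether this variant behaves that way, and by how much, takes a side-by-side measurement. I have ample protein, and Ficoll, a neutral polysaccharide, supplies crowding without adding a second protein that would itself denature.

I would heat both proteins with and without 30% Ficoll, each against its own 4°C reference, and compare the midpoint gap in the two media, because buffer alone risks a false negative. I would dilute cooled samples equally before spinning to reduce viscosity, and check residual C1s inhibition near each transition for soluble, inactive forms.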